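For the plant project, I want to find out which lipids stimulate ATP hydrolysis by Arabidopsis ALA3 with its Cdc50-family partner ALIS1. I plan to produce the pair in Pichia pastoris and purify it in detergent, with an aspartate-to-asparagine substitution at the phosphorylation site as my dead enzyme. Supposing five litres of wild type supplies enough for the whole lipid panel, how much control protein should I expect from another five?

I can't get that number from the wild-type yield. With Drs2p–Cdc50p overexpressed in Saccharomyces, the equivalent substitution, D560N, gives far less of both subunits for reasons that aren't known. The DGET mutant E342Q is also inactive but gives a full yield. I have a different flippase in a different host, so I need to measure how each mutation behaves before risking five litres on a control too scarce to match.

I'll build the aspartate mutant and the corresponding glutamate-to-glutamine mutant together. Then I'll grow two or three sequence-confirmed clones of each at small scale, with wild type in the same run, and probe equal loads of membrane protein for ALA3 and ALIS1.

Weak bands confined to the aspartate mutant, across all its clones, would send me to the glutamate version. Scatter among clones would make me examine the clones and cultures. A similar drop in both mutants would mean switching offers nothing. If the aspartate version holds up through purification, I can keep it.

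The large culture will go to a mutant that comes out of a trial purification inactive and with both subunits preserved.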